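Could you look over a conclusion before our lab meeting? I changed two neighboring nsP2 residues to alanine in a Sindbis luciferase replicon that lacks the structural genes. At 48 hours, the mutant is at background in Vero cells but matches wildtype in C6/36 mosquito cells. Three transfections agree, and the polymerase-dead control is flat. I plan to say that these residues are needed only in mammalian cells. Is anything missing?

You still need to sequence the RNA in the mosquito cells. Rare revertants can outgrow a crippled replicon within two or three days, even without spread, and make just as much light as wildtype. Your dead control cannot reveal that, and each repeat may select the same revertant.

1. Harvest RNA with luciferase readings at 4, 12, 24, 48 and 72 hours, and save some input transcript.
2. Digest template DNA and run RT-PCR across both codons, including a reaction without reverse transcriptase.
3. Confirm that replicon RNA clearly exceeds the dead control, since leftover input can mask revertants.
4. Sequence the input and every sample with signal. At each altered base, divide the wildtype peak height by the summed heights. Fractions below roughly 10 to 20 percent may be invisible.

If that fraction climbs, the substitutions hurt in mosquito cells too, and those readings do not measure mutant fitness. Repeat from a fresh, verified clone, because contamination looks similar. Claim tolerance only if the alanines persist, the rest of the replicon is unchanged, and early kinetics match wildtype.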